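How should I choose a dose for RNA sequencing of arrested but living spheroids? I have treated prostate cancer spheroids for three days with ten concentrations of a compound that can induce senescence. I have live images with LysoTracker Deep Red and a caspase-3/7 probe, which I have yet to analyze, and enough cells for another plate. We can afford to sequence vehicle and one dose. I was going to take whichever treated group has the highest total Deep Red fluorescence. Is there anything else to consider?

**Best answer:** That rule will probably select a dose that does almost nothing. In live spheroids, Deep Red collects in the living outer layers, so its total reports viable tissue and falls with dose, much as ATP does. Arrest may brighten the tissue slightly, but the spheroid ends up smaller than controls, and the lost growth outweighs the brightening. The dose you want lies on the descending part of the curve.

Use your spare plate to find it.

1. Keep spheroids below about 450 µm, since larger ones develop apoptotic cores unaided. Measure pretreatment ATP in spare wells.
2. Add the drug and caspase probe together. After three days, add 20 nM Deep Red and read all wells at one time, once uptake levels off at roughly eight hours.
3. Record total and mean fluorescence, caspase signal, area, and perimeter²/(4π × area). This index climbs above one as a spheroid falls apart, which helps distinguish spreading debris from growth.
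4. Normalize to vehicle and fit a descending curve. If there are two steps, the first probably reflects lost growth and the second killing. Place each EC50 halfway between that step's upper and lower levels.
5. Measure ATP in the imaged wells. Expect the EC50 values to agree within about twofold, and investigate any step that appears in only one readout.
6. Find the dose at which final ATP equals pretreatment ATP. This is a tentative boundary between arrest and killing.

Sequence a dose below that boundary where spheroids are clearly smaller than controls but intact, with preserved mean fluorescence and little caspase signal. If arrest and killing overlap, there may be no clean choice.

Arrest alone does not establish senescence. Support for this reading is also limited to a few models and exposures of two to four days, so keep the ATP check.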